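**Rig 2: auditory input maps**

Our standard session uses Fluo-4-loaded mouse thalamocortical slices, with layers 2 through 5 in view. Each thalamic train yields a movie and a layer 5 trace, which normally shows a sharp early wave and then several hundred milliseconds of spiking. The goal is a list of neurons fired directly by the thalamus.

That lingering spiking marks an UP state, in which cortical cells excite one another.

1. Set a current that evokes UP states every time in normal ACSF. Going beneath their threshold often sacrifices direct responders, which tend to need more current. This ordering is provisional, so check it by stepping through intensities.
2. Change to high-divalent ACSF, because it restrains recurrent firing.
3. Require no UP states and an undiminished early wave, which shows that input is preserved. If bursts remain, retest both baths with less current.
4. Acquire the map in high divalents, since imaging cannot sort direct spikes from network spikes.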